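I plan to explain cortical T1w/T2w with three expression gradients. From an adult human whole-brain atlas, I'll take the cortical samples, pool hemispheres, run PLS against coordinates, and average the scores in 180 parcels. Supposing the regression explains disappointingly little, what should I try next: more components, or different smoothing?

**Best answer:** Before tuning either, notice that you learn your axes only from the region you want to explain. When that region is fairly uniform, it may hold just a short stretch of a larger trend, whose direction is hard to estimate without the contrasting material beyond it.

Cortex is probably such a stretch of brain-wide expression axes. Your gradients could therefore be poor ones, leaving you to underrate how closely myelination follows expression.

Refit the PLS with subcortex, brainstem and cerebellum included, although your target is purely cortical. Correct donor effects across all structures together, and use standardized (|x|, y, z) as the response. Select cortex only when projecting the scores onto the surface, then regress T1w/T2w on the three gradients jointly. The advantage is known from just one atlas, so keep your original fit as a control and bootstrap the difference in R².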